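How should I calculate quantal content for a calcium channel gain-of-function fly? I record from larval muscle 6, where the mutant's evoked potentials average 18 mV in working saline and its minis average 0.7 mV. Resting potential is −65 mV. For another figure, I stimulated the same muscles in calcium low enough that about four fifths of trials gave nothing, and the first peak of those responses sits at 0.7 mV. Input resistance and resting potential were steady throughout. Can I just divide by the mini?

Yes, the usual ratio is fine for your line.

That calculation goes wrong when spontaneous events contain more than one vesicle. This appears to happen in some hyperexcitable mutants, whose minis can stay enlarged even after tetrodotoxin or calcium removal. The divisor is then too big and release is undercounted. The way to tell is to compare minis with the first evoked peak when most stimuli fail, because nearly all successes are then single vesicles.

You already have that comparison. Both values are 0.7 mV, in the same muscles with stable electrical properties. Your minis are therefore a good measure of one quantum, and you need no further calcium titration or blockers for this genotype.

Proceed as follows.

1. Inspect the traces and exclude recordings with drifting resting potential or unreliable nerve excitation.
2. For each muscle, average the minis recorded in working saline to obtain q, using the same detection settings throughout.
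3. Average that muscle's evoked amplitudes in working saline to obtain V.
4. Calculate the uncorrected quantal content, V/q. Your averages give 18/0.7, or about 26 vesicles.
5. Allow for nonlinear summation with m = V/[q(1 − V/D)], where D is the reversal potential minus the resting potential. If you take reversal as 0 mV, D is 65 mV and m is about 36. This correction is approximate, and it matters because an 18 mV response uses up a fair share of the driving force.
6. Calculate m muscle by muscle before summarizing the genotype, and state the calcium concentration and assumed reversal potential.

In your methods, mention that the mini amplitude agreed with the first evoked peak, since that justifies the divisor. The agreement applies to this line, so make the comparison afresh if you move on to another allele.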